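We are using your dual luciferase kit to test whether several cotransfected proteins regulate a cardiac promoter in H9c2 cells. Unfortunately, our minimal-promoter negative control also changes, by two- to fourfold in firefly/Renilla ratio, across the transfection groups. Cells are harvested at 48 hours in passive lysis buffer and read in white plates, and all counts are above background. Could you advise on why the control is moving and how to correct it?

Most likely, your proteins are changing Renilla expression, since TK, SV40 and CMV promoters all respond to transcriptional regulators. Compare the raw counts for each luciferase across your negative control groups.

If Renilla moves while firefly holds steady, try another normalizer promoter, or normalize to total protein across several independent transfections. If firefly moves alone, the proteins probably act on the minimal promoter or cryptic backbone sites, so try a backbone with fewer binding sites. If both fall, suspect promoter competition or toxicity and titrate down the expression plasmids.

Keep total DNA constant with matching empty vector, and start Renilla at 1:20 to 1:50 relative to firefly. For each protein, divide the cardiac promoter ratio by the minimal promoter ratio, using matched backbones. Confirm remaining effects by binding-site mutation or endogenous transcript qPCR.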